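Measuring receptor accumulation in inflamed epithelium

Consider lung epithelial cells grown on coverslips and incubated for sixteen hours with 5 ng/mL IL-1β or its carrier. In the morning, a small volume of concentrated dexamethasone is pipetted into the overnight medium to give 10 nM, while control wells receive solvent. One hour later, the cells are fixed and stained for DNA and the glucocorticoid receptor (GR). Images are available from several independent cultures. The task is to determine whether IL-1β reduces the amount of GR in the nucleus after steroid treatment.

Begin by establishing what surrounded the cells during the steroid hour. When overnight medium is replaced with medium containing only steroid, inhibition by IL-1β can disappear, because it seems to require both earlier exposure and continuing signaling. Here, dexamethasone was added to the existing medium. The cytokine was present until fixation, so the ordinary comparison with steroid alone answers the question.

1. Outline nuclei using the DNA stain, and define a cytoplasmic region around each. Apply the same imaging and analysis settings to all conditions.
2. Subtract background, and average the nuclear and cytoplasmic GR intensities separately for each condition within each culture.
3. Confirm that dexamethasone alone raises nuclear GR above the solvent control. Inspect the wells given IL-1β without steroid for a shift in baseline.
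4. For each culture, calculate 100 × nuclear intensity with IL-1β and steroid / nuclear intensity with steroid alone.
5. Report the mean percentage and its confidence interval, and test the difference using intensities paired by culture. The independent culture is the replicate, however many cells were imaged.
6. Present the cytoplasmic values alongside the nuclear ones, and measure total GR in parallel wells. A dimmer nucleus can reflect receptor loss as well as altered transport.
7. Confirm any decrease by fractionation and immunoblotting, a cytokine titration, and reversal with 1 µg/mL IL-1 receptor antagonist.

With this schedule, a reasonable expectation is about 70% of the steroid-only signal. That figure has a narrow basis and may differ between cell lines, so let your own interval decide. If it lies wholly below 100%, conclude that continuous IL-1β exposure reduces nuclear GR. A wide interval that includes 100% leaves the question open.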